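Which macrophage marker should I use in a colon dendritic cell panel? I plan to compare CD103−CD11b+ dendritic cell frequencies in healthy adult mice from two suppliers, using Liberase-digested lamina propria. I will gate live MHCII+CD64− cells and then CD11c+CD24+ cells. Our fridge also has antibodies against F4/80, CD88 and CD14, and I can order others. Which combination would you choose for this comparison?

Use CD14 together with CD26, each in its own channel. No choice of dump markers from your fridge will do the job alone.

Your final gate contains atypical macrophages that are negative for CD64, F4/80 and CD88, so combining those three still leaves them in. They are CD14+, but the gate also contains CD14+ dendritic cells (DCs), which a CD14 dump would discard. Expect the two subsets together to be roughly 30% of the gate.

From live MHCII+ cells, exclude anything expressing Ly6C, CD64 or CD88. Gate CD11c+CD24+ cells, then CD103−CD11b+ cells, and plot CD14 against CD26, using an isotype control to set the CD26 boundary. You will have CD14−CD26+ conventional DCs, CD14+CD26+ DCs and CD14+CD26− macrophages. Only the two CD26+ populations count as DCs, and they are not interchangeable.

Sample the same region of colon throughout, and measure the fractions in every mouse instead of subtracting a standard percentage. Then compare your suppliers on each of the three populations.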